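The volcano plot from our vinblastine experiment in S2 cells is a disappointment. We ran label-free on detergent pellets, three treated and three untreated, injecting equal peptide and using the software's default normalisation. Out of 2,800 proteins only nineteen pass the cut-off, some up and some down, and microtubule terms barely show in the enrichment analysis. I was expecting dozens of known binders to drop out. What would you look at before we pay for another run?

I'd look first at tubulin itself and your vinblastine dose. At around 10 µM and above, vinblastine can form paracrystals that pellet with some binders attached, while low nanomolar doses mostly suppress dynamics.

1. Check whether tubulin left the pellet. Inspect its intensities and blot leftover fractions by cell equivalents. If it didn't fall, pilot colchicine or colcemid, confirming microtubule loss by staining.

2. Check that the controls retained microtubules. Cold extraction leaves little to lose, so use room-temperature PIPES, EGTA and magnesium buffer with glycerol.

3. Revisit normalisation. Equal peptide loading and default scaling can hide a broad loss, although dozens of specific losses should survive. Renormalise to histones and lamin and see whether known binders move.

4. Look for proteins present in all controls but missing after treatment. Filtering or imputation may have removed your best hits.

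5. Check replicate clustering and statistical power. With three per group, use limma and rank-based enrichment, and use your 2,800 proteins as the background for any hit-list test. See whether Eb1, Mini spindles and Ensconsin drift down together.

If tubulin fell clearly, reanalysis may rescue these data. Otherwise, pay for another run only once a blot shows tubulin and a known binder dropping severalfold, then use four or five replicates and keep the supernatants.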